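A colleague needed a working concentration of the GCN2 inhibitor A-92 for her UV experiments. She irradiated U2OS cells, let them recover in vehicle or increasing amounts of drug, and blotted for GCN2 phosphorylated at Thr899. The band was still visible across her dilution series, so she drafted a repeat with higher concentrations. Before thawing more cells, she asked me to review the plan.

I advised against going higher, because one of her doses may already work. A-92 can stop GCN2 from phosphorylating its substrate, eIF2α, while leaving Thr899 autophosphorylation largely intact. At just a few times the effective dose, the drug can itself raise phospho-eIF2α. Trying to erase her band could therefore provoke the response she wants to prevent. I suggested this plan instead.

1. Run vehicle and twofold steps from 1.25 to 20 µM, each with and without UV. The unirradiated lanes separate drug-induced phosphorylation from incomplete inhibition.

2. Use the exposure and timing of the main experiment. A starting point is 20 mJ/cm² at 254 nm, then two hours of recovery with drug present.

3. Probe phospho-eIF2α (Ser51), total eIF2α and a loading control. Thr899 is an optional check that UV activated the kinase.

4. Calculate R, phosphorylated divided by total eIF2α, for every lane. The fraction of the response remaining is (R with UV and drug − R with vehicle alone) / (R with UV and vehicle − R with vehicle alone).

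5. Take the lowest dose that brings this fraction near zero without lifting its drug-only lane above baseline, even if Thr899 stays strong. A rebound at higher doses probably marks the end of the useful range.

6. Confirm that GCN2 knockout or knockdown gives similar suppression and a similar phenotype. If the stimulus also activates PERK, PKR or HRI, aim for the level in stressed GCN2-deficient cells instead of baseline.

I added that some translation arrest and stress granule formation after UV survive GCN2 depletion, so neither justifies more drug. Labs have had mixed results with A-92, and these concentrations rest on limited evidence. Probing both phosphorylation sites in her own series will show whether the mismatch applies to her cells.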